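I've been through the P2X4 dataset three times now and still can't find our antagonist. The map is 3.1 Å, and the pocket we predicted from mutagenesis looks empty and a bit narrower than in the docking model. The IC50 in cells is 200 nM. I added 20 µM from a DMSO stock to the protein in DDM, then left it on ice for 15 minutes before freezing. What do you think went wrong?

Most likely the antagonist never reached high occupancy, so I'd make new grids before processing again.

My first suspect is too little free compound. At 3 mg/mL you would have roughly 60 µM subunits, so 20 µM could not fill three sites per trimer, and DDM micelles also soak up hydrophobic ligands. Try 100 to 200 µM, solubility permitting, with DMSO at or below 2%, and include about 10 µM in the sizing buffer.

Next is slow binding, since a narrow allosteric pocket may need to open first. Incubate for an hour at room temperature if the protein tolerates it, then spin before freezing. Third, your purified receptor may bind poorly. Several P2X4 antagonists are strongly species selective, so confirm the IC50 on the exact construct. If detergent is the problem, move to nanodiscs.

To separate these, run a thermal shift titration using fluorescence SEC or nanoDSF, comparing short cold and long warm incubations with matched DMSO. A shift only at high concentration suggests depletion, while one only after longer incubation suggests kinetics. No shift is inconclusive, but would push me toward nanodiscs.

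Finally, your mutations could affect inhibition indirectly, so inspect the other subunit interfaces for unexplained density. If you haven't tried C3 symmetry expansion with focused classification, give that one day, as it can recover partly occupied sites.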